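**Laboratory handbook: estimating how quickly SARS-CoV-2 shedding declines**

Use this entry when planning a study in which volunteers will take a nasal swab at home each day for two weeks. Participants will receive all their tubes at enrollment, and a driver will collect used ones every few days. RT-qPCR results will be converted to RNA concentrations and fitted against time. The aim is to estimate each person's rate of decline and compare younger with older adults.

A Cq reflects the RNA that survives until processing, so a shedding curve is trustworthy only if time in the tube contributes little to it. Collecting in whatever liquid is at hand and ignoring the wait leaves storage effects mixed with biological change. In spiked nasal fluid, SARS-CoV-2 RNA is stable for three days at room temperature in water containing proteinase K, which makes this our starting choice.

1. **Prefill each tube with 1 mL of water containing 0.4 mg/mL proteinase K.** Dilute enzyme retains activity in water for at least 19 days at room temperature, enough for a freshly issued kit. In Tris/EDTA/Tween/DTT buffer, it loses some activity within three weeks unless refrigerated.
2. **Compare stored and unstored aliquots before enrollment.** RNA preservation is untested for patient swabs and aged enzyme. Split one positive swab sample collected in two-week-old solution, and process it at zero and three days. Expect similar Cq values, and shorten the pickup interval if Cq rises.
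3. **Have participants cap and date each tube and keep it at room temperature.** The date fixes both its place on the curve and its processing deadline.
4. **Heat tubes unopened, under appropriate containment, at 37°C for 30 minutes and then 75°C for 30 minutes.** Having enzyme already inside permits digestion with the cap on. The heating abolishes detectable infectivity of cultured virus, but swab tubes count as infectious until inactivation is confirmed here.
5. **Extract 140 μL with the QIAamp Viral RNA kit and elute in 40 μL.** Concentrated RNA gives better sensitivity than direct addition, which matters at the faint end of each curve.
6. **Book pickups every second day and process on arrival.** This leaves a day in reserve. Fit each decline against swabbing time, using samples processed within three days.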